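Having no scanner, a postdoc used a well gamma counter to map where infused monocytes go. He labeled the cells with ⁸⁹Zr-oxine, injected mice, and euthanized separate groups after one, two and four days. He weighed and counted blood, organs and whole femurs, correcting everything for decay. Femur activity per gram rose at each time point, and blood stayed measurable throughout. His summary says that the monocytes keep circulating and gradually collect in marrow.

The counting is sound, but a gamma counter is no better than PET at telling whether zirconium is still inside a cell. Metal from dead monocytes passes through blood and accumulates in bone mineral, which could explain both findings. A killed-cell arm would reveal that contribution while leaving it in every sample.

He should rerun the time course with deferoxamine so that most liberated metal is excreted. The regimen is 50 mg/kg into alternating leg muscles, starting 30 minutes before infusion and continuing three times daily until each group is collected. Parallel mice without the drug will show the removable share, and free ⁸⁹Zr with and without it will show the residual background. Had he used ⁶⁸Ga, oral deferiprone would be the better choice.

Live cells seem to hold their label during treatment, but data are sparse, so he should compare retention in drug and buffer. He should also count flushed marrow and bone in separate tubes, and check that the area under the blood curve approaches that from donor-specific qPCR.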